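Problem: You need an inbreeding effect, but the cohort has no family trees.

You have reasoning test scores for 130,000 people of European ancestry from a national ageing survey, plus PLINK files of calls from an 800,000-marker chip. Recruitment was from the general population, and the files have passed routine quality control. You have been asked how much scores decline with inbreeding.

Most people first run `--ibc` and regress on Fhat3 (F_UNI). That statistic picks up random homozygosity at common sites, whereas the harmful recessives seem largely rare. Expect only about var(F_ROH)/var(F_UNI) of the effect to survive, with the worst loss in outbred samples.

Instead, find autosomal homozygous runs in PLINK 1.9 using `--homozyg --homozyg-snp 50 --homozyg-kb 1500`. Compute F_ROH as KB/3,000,000 and regress scores on it, controlling for age, sex and ten principal components. Experience differs among groups, so confirm that F_ROH prevails when both predictors are entered.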